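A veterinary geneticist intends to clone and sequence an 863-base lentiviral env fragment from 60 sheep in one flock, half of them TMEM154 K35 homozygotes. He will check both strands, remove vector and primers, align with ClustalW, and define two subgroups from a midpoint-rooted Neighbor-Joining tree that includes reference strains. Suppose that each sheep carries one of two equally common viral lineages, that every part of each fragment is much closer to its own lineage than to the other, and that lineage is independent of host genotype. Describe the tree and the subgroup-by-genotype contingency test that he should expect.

Lentiviruses recombine readily, and Neighbor-Joining forces each sequence onto a single branch, so a mosaic env fragment could be assigned misleadingly. That would require a fragment with stretches from both lineages. Here every part of every fragment is much closer to its own lineage, so there are no such mosaics. Recombination within a lineage could shuffle nearby tips, but would not move them between subgroups.

He should see two well-separated clusters of about 30 flock sequences each, grouped with any related reference strains. The midpoint root should fall on the long branch between them, provided that no reference is unusually distant. K35 homozygotes will be scattered through both clusters.

Because lineage is independent of genotype, the two-by-two table should hold about 15 sheep per cell, give or take sampling variation, with an odds ratio near 1. A chi-square test with one degree of freedom, or Fisher's exact test, should show no significant association, apart from the usual false-positive chance of roughly 5% or less.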